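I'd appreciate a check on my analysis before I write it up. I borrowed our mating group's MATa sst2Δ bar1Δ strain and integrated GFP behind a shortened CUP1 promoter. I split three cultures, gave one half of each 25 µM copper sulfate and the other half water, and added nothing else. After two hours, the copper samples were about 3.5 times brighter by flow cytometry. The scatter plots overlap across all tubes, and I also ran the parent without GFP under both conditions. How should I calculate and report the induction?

You can use the ordinary background-subtracted fold change. A rise of this size would need more scrutiny if you had given this strain pheromone. Activating the mating pathway makes cells shmoo and can raise reporter protein three- to fourfold from unrelated promoters, so those experiments require side scatter normalization and constitutive comparisons. Your cultures received only copper or water, so you have not applied that stimulus, and the overlapping scatter agrees with unchanged morphology. The sensitized genotype alone is no reason to correct the data.

Apply the same single-cell gate to every tube and take the median GFP signal. Subtract the copper-treated parent's value from each copper sample, and the water-treated parent's value from each water sample. Then divide copper by water within each of your three cultures.

Plot all three ratios and give their geometric mean with a confidence interval. Report the result as copper induction of the shortened CUP1 reporter, stating the concentration and exposure time. The samples you already have are sufficient for that.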